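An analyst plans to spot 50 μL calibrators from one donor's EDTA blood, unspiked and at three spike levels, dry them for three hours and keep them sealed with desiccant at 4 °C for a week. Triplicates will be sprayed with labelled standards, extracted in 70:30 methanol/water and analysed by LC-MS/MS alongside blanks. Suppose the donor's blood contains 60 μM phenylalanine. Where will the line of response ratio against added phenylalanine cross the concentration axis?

This is a standard-addition line, so it should cross the concentration axis at about −60 μM. Every spot contains the donor's 60 μM phenylalanine plus whatever was added, giving a response ratio of k × (60 + x), where x is the added concentration and k is the slope. The unspiked spot gives a positive ratio of 60k, and the extrapolated response reaches zero at x = −60 μM.

Could a week of storage degrade enough phenylalanine to move that intercept? Phenylalanine is a robust amino acid, and these cards are dry, sealed with desiccant and refrigerated, so losses over seven days should be negligible. Moreover, native and added phenylalanine are the same molecule, mixed into the same blood and stored together. Even if every spot lost 10%, the slope and the response-axis intercept would both fall by 10%, leaving their ratio, and hence the crossing point, unchanged. Shifting it would require different fractional losses at different spike levels, and nothing in these conditions would cause that.

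The straightforward prediction holds. Within experimental scatter, the line will cross the added-concentration axis at −60 μM, and the magnitude of that intercept is the donor's endogenous phenylalanine concentration.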